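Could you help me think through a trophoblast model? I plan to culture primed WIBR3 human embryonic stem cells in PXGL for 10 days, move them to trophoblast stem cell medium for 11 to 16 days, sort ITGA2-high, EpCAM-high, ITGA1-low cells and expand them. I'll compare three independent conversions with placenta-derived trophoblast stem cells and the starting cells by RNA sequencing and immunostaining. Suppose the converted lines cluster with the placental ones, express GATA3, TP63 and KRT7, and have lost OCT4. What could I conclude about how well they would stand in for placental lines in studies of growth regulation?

Your converted and placental lines would share a trophoblast identity but have different epigenetic histories. Placental lines inherit parent-specific methylation from the gametes, whereas yours pass through primed culture and then PXGL. Naive conditions with MEK inhibition drive widespread demethylation, including at imprinting control regions. Trophoblast medium can restore much general methylation, but it cannot recover which allele came from which parent.

Ten days may leave erosion incomplete, but substantial loss is likely in cells that have actually reset. Primed cells also generally lack placenta-specific imprints already, so even a brief naive step would not make the lines equivalent. This matters for your purpose because imprinted genes such as IGF2, H19, CDKN1C, PHLDA2 and PEG10 regulate placental growth. Losing an imprint can roughly double or silence expression, and a change at just one locus, such as CDKN1C, can alter proliferation and contact inhibition.

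Your comparisons could easily miss this. A few dozen genes barely affect clustering dominated by thousands of lineage genes, and GATA3, TP63, KRT7 and OCT4 do not report imprinting. Three conversions would share the same artefact, while expansion could favour whichever cells lost growth restraints.

You could conclude that you have made trophoblast stem-like cells, but not that they can replace placental lines for growth regulation. I would expect lasting imprinting differences. Measure methylation at imprinting control regions in the starting, post-PXGL, converted and placental cells, and check expression levels and allelic ratios in your RNA sequencing wherever heterozygous variants allow. Use the converted lines for pathways you have validated, and confirm growth findings in placenta-derived lines.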